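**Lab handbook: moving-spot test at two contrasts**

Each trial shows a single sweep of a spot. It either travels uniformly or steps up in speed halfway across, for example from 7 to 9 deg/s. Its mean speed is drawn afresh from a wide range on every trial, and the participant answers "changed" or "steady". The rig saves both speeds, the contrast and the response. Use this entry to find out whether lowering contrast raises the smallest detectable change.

When a step straddles a comparison interval's constant speed, the intervals' end speeds differ by half the step, and observers can use that difference instead. This test has one sweep and no fixed standard, so the usual scoring applies.

1. Use the full step, v_end − v_start, because that is what participants must detect.
2. Divide by the starting speed and state this convention, since speeds vary across trials.
3. Calculate d′ from hits and false alarms to allow for response bias.
4. Compare the contrasts' thresholds at the same d′, so that performance is matched.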